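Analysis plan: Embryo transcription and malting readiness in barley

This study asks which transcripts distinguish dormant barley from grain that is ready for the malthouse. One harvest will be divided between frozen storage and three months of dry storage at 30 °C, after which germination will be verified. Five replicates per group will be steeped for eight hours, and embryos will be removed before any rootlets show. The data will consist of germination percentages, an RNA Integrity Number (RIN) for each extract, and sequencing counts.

We will accept RINs near 6 and prepare all libraries by one method suited to partly degraded RNA. Warm-stored grain may score about two units below dormant grain despite germinating fully, and brief steeping is unlikely to close the gap. The conventional threshold of 7 could therefore exclude that entire arm. Because the size of the drop is uncertain in barley, we will first measure it in parallel extractions. A consistent deficit alongside intact controls will be reported as a treatment effect. RIN will not be a default covariate, since it would be confounded with dormancy.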